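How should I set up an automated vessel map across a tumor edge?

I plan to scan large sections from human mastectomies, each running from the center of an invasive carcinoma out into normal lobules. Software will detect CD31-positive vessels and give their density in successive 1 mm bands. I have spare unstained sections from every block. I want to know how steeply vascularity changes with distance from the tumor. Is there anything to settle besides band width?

Your outer bands contain normal lobules, whose capillaries can stain for CD36 with no detectable CD31. Invasive carcinoma vessels carry CD31 and largely lack CD36. Your software could therefore lose vessels as it moves outward and draw an exaggerated decline. The overlooked capillaries probably often carry CD31 in amounts too small to register.

Labs get different results here, so test your stain on a few spare sections. Co-stain CD36, laminin and CD31, running CD31 under both routine and more sensitive conditions. Accept a CD36-only structure as a vessel when it has a laminin sheath plus a lumen, single-file red cells or a connection to a CD31-positive vessel. Then compare CD31 counts with either-marker counts, both inside lobules and within the tumor.

If one CD31 condition finds nearly every validated capillary, scan the whole series with it. Otherwise, start by having the software count validated vessels with either marker in every band, excluding adipocytes by shape and treating each vessel and its pericytes as one object.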